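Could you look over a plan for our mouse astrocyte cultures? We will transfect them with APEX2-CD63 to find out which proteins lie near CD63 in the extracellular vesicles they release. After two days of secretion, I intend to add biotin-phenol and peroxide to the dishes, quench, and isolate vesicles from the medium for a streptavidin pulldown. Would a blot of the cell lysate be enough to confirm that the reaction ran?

No, the lysate only tells you about the cells. In human HEK293 cultures overexpressing APEX2-GABARAP, labelling on the dish biotinylates the cells but leaves vesicles without detectable signal, although the preparation contains the fusion. Pelleting the vesicles before labelling gives a visible signal. Neither route is verified for astrocytes or CD63, so assume you need the pellet.

1. Grow the cells for 48 h with exosome-depleted serum, and remove the medium before adding reagents.
2. Clear it at 300 × g for 10 min and 2,000 × g for 20 min.
3. Concentrate tenfold at 2,500 × g and 12 °C, then precipitate with a polymer reagent.
4. Give the undisturbed pellet biotin-phenol and H2O2 at standard live-cell doses and times, then quench. Omit peroxide from a second pellet, and label the astrocytes separately.
5. Lyse in RIPA and blot equal loads with streptavidin-HRP.

Look for extra signal in the peroxide-treated pellet. If it is missing, check that the pellet contains the fusion and that the same reagents label the cells. Once it appears, take that pellet and an unlabelled one through the pulldown.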